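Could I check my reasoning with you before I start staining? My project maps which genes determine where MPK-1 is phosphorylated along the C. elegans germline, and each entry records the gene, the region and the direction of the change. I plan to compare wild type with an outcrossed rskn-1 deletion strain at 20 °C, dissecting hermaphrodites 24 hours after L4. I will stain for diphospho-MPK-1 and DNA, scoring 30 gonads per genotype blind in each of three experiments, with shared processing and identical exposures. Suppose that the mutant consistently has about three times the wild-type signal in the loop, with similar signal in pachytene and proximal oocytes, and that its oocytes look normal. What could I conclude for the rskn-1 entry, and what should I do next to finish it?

The natural reading is that rskn-1 keeps MPK-1 phosphorylation low in the loop, where the signal normally falls between pachytene and the proximal oocytes. I want to see whether anything else could give that pattern.

Comparing intensities assumes that both genotypes stain alike. Shared processing, identical exposures and blind scoring across three experiments support that, and a general staining difference should also have brightened the other regions. Those bright regions could conceal a change if saturated, but that would not erase the increase in the loop.

Scoring by position also assumes that the loop holds comparable cells. If pachytene extended farther in the mutant, its normal signal could spill into the bend. Matched ages and normal oocytes make a gross shift unlikely, and your DNA channel will show nuclear stage anyway. Altered sperm signaling seems a poor explanation too, since the proximal signal is unchanged.

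I wonder next about more MPK-1 protein, or an effect relayed through the soma. Either is possible, but both concern mechanism. Your entry records gene, region and direction, which would stand either way. Nor do normal oocytes undermine it, because phosphorylation can change without a visible defect.

That leaves the assumption that the strain's phenotype belongs to the deleted gene. Outcrossing removes most background mutations but tends to retain tightly linked ones, and repeating the experiment with the same strain cannot expose them. RSKN-1 is an RSK-family kinase, so feedback on ERK is plausible, but that does not exclude a linked variant.

I would therefore enter "rskn-1, loop, diphospho-MPK-1 increased about threefold on loss of function," with no change detected in pachytene or proximal oocytes. To finish it, stain an independent null allele alongside wild type under the same protocol. I am fairly confident that it will reproduce the increase.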